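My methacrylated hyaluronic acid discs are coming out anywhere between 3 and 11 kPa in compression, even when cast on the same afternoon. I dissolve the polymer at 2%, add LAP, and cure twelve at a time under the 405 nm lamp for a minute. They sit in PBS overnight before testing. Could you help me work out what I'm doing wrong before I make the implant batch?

My best bet is uneven light across the twelve discs. Lamp intensity often falls sharply away from the centre, and one minute may leave the outer gels partly cured. Measure irradiance at each position, fix the lamp height, and use only the evenly lit area. Reasonable starting conditions are 0.05 to 0.1% LAP and 10 mW/cm² for three to five minutes, long enough that extra exposure no longer adds stiffness.

Next comes uneven mixing, since this polymer can look dissolved while still containing clear lumps. Dissolve it overnight at 4 °C with gentle rotation, add LAP from a fresh stock, mix thoroughly and spin out the bubbles. Keep it wrapped in foil and dispense with a positive displacement pipette. If your moulds are open, cover them with glass over a fixed spacer, which limits oxygen inhibition and gives parallel faces.

The compression test can also produce this spread, because a domed or tilted disc makes partial contact and reads soft. Measure each disc's dimensions after swelling, use a small, consistent preload on a suitably sensitive load cell, and always fit the same strain range, such as 5 to 15%.

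To separate these, make one batch and cure twelve as usual, recording their positions. From the same mix, cure discs singly at the centre for one, three and five minutes, three at each time. Soak overnight, weigh and test them. Soft edge discs implicate the lamp, and stiffness rising with time confirms undercuring. Soft discs that also swell more are probably less crosslinked, so suspect mixing if position doesn't matter. If swollen weights match, reseat and retest a few at low strain to check the measurement.

Should the lamp prove too uneven, cure in smaller sets or use an LED array. Aim for a coefficient of variation below about 15% before making the implants, and do that final trial with your sterile process, since filtering viscous solutions can remove polymer.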